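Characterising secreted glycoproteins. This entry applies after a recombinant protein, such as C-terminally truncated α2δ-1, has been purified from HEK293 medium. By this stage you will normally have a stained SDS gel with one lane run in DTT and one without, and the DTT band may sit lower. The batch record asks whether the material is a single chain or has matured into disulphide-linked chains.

1. Record both apparent sizes, leaving processing undecided. Mostly uncleaved soluble α2δ-1 can drop about 20 kDa in DTT, so even a convincing shift cannot establish cleavage.
2. Calculate the departing chain's mass, which sets the loss to look for. Truncated δ contributes about 11 kDa plus glycans.
3. Blot both conditions for δ or a C-terminal tag. Signal in the reduced main band identifies uncleaved protein, whereas an N-terminal tag stays there regardless.
4. Keep the 25 kDa region on the gel, because free tagged δ runs there. Weak signal beneath a strong main band suggests minor cleavage.
5. Incubate aliquots with and without 10 mM DTT overnight at 4 °C, desalt, and run linear-mode MALDI-TOF in sinapinic acid. Matching masses support one chain. Compare the aliquots with each other, since sequence mass omits glycans.
6. If blot and masses conflict, repeat under denaturing conditions, because incomplete reduction hides cleavage. Neither test gives a precise cleaved fraction.

Pending testing, describe soluble HEK293 α2δ-1 as probably mostly uncleaved. Other proteins, truncations and hosts need their own evidence.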